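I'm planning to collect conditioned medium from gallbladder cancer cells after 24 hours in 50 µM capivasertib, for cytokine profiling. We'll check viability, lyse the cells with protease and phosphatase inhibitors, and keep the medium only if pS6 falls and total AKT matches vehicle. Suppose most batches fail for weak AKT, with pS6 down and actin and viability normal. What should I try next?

Degraded lysate would be most people's first guess, but protease inhibitors and intact actin argue against it. Look instead at your benchmark, which is itself exposed to the treatment. When a benchmark sinks, anything compared with it is misjudged. Urine analysts meet this when drinking lowers the overall solute concentration they divide by, so that a constant background signal seems to climb.

Your benchmark is total AKT, and this exposure to capivasertib can lower it in gallbladder cells. You would be throwing away successful treatments and perhaps profiling the weakest. Loading more lysate to even up AKT would only inflate the other treated bands.

Change the rule next. Pass a batch when actin is even and pS6/actin is below matched vehicle, confirmed with pPRAS40 or pGSK3β. Reduced total AKT should be permitted but never demanded. Use about three independent pilots to set the limits and the expected direction of pAKT/actin, which usually rises with capivasertib, and settle both before profiling any cytokines.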